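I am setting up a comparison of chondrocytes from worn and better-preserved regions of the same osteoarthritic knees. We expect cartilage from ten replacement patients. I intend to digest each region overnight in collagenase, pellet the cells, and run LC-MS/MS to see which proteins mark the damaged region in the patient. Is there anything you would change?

Yes, fix both regions before digesting them. During a night in collagenase, live chondrocytes shift hundreds of proteins, and the stress protein HMOX1 reaches roughly a hundred times its level in prefixed cells. Your damage signature would be mixed with an isolation response.

Immerse the pieces in 0.1% paraformaldehyde for 2 hours at 4°C, wash with PBS, and run your digest. Lyse the washed cells in 5% SDS buffer. You can still expect around 7,000 proteins. Take the profiles as approximate, and test your best regional markers in undigested pieces from each site.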